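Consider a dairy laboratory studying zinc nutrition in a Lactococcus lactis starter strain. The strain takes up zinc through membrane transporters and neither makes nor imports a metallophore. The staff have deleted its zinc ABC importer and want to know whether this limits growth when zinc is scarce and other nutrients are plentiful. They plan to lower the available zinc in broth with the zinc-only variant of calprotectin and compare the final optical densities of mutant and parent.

Use the zinc-only variant as planned. At each dose, calculate R as blank-corrected density with protein divided by that without, and report 1 − R(mutant)/R(parent).

This variant can mislead when a bacterium also obtains zinc through a broad-spectrum metallophore. The manganese and iron left free appear to hinder that route, exaggerating the direct importer's role, so its contribution against calprotectin must be measured with wild-type protein. This starter has no such route to hinder, and scarce zinc with other metals available is exactly the environment of interest. A defect can be read in the ordinary way.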